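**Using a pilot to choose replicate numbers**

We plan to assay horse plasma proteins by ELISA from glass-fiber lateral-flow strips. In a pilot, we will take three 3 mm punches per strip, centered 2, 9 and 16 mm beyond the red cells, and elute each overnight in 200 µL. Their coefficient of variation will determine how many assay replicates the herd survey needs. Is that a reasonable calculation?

**Best answer**

You're treating different locations as repeats of one measurement. If the quantity varies along the specimen, you end up measuring its profile and calling it something else.

People comparing DNA replication start sites run into this. They read one point on a peak of newly made DNA, and moving that point closer can make a site look stronger.

Your first punch may be on such a peak. With human blood, the first 5 mm can yield nearly double the protein per area, for unexplained reasons. If horses are similar, you'll overestimate assay noise and pay for needless replicates.

Check with consecutive 5 mm sections from triplicate strips of at least two horses. If recovery drops and then flattens, discard the first 5 mm and elute 5 to 20 mm as one piece. Use separate strips as replicates, normalize to total protein if their proteins shift together, and retain raw values. Base your calculation on that between-strip variation.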